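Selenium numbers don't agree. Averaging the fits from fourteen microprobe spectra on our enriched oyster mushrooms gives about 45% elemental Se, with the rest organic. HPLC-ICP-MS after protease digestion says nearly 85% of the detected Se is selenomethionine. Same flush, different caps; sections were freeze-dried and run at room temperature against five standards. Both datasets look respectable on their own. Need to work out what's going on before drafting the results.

Both could be right, because they probably describe different pools. Protease doesn't dissolve elemental Se, so 85% of detected Se may be a much smaller share of the total. At 55% overall recovery, selenomethionine would be 47% of total Se, which fits your XANES.

I'd work through it in this order:

1. Calculate the mass balance from total Se in the tissue, extract and pellet, plus the summed chromatographic peaks. A Se-rich pellet supports this explanation, although undigested protein also ends up there. Overall recovery near 90% would point to the XANES instead.
2. Review how the fourteen points were chosen. Bright spots favor elemental deposits, so their average can overstate the bulk fraction. See whether fitted elemental Se rises with intensity. Agreement on and off hotspots doesn't rule out this bias, since any point giving a clean spectrum may still be enriched. Place the points on the map's intensity histogram and check how much of the Se lies in dimmer pixels.
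3. Compare successive scans, since the beam can reduce selenite at room temperature. Check hotspots for self-absorption too, which flattens the white line and biases fits.
4. Refit with selenocystine and selenodiglutathione if they were missing, because these can be mistaken for elemental Se.

The deciding experiment is to split one powder from several caps between digestion and cryogenic bulk XANES, and run the pellet too. That also removes cap variation. Without beamtime, extract the pellet with sodium sulfite to estimate elemental Se.

In the draft, give selenomethionine as a percentage of total Se, state the recovery, and describe the microprobe results as local.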